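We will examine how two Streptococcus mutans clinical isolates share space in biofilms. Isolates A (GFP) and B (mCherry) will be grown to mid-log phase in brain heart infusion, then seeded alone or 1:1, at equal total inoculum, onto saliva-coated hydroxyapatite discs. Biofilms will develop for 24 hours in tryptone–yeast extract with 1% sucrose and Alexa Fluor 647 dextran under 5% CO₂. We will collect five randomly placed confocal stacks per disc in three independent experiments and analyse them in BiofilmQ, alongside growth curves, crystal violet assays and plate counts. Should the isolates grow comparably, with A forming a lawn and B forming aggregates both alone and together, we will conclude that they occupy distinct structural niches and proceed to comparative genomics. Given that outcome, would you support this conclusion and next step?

The conclusion depends on the lawn and aggregates belonging to the isolates themselves, so the question is what else could produce those images. Unequal growth or seeding is an unlikely explanation, given matched inocula, growth curves and plate counts. Aggregation can depress colony counts, but crystal violet offers a separate measure of biomass. Competition cannot be necessary for the pattern, because it also appears in monoculture.

Imaging deserves more attention. Sucrose fermentation can acidify these biofilms enough to dim common GFP variants, while mCherry tolerates acid better. If A formed microcolonies with acidic interiors, their fading could leave something resembling a lawn. The dextran channel should expose this as glucan mounds with little cellular signal, although it cannot establish whether those mounds contain cells.

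The harder problem is that each isolate always carries the same reporter. Any effect of the protein, its expression or the construction of that clone will therefore look like an isolate difference. S. mutans usually builds microcolonies in sucrose, and a tagged clone with altered glucosyltransferase activity or adhesion could lose that architecture while retaining normal growth and similar biomass. The artefact would recur alone, together and in every experiment. A real difference between clinical isolates is more likely, but genomics would be a poor test, since unrelated isolates will offer plausible candidate variants either way.

Even a real difference would not establish separate niches. Shapes that persist regardless of the partner show characteristic growth forms, without showing that the isolates divide space or resources in a way that supports coexistence.

The conclusion carries enough risk to justify two changes before genomics. First, repeat the single and mixed biofilms with the reporters swapped, and proceed if architecture follows the isolate. Second, describe the result as distinct biofilm architectures maintained in co-culture. It is fairly likely that the pattern will survive the swap, but the present design cannot separate isolate from label.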